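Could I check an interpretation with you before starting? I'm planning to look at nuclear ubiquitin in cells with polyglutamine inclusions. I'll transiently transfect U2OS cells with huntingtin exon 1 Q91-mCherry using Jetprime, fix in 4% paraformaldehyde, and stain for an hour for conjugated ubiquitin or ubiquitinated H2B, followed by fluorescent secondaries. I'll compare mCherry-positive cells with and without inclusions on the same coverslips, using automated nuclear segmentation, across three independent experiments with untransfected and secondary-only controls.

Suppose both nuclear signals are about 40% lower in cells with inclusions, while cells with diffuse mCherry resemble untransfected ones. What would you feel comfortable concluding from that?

Let's follow one cell. It takes up plasmid, makes a great deal of Q91 and eventually forms an inclusion, where ubiquitinated material accumulates. Meanwhile, ubiquitin on H2B is continually removed and replaced, so that mark falls quickly if demand elsewhere drains the free pool. Fixation captures that balance.

Could acute overexpression alone do this? The neighbouring cell with diffuse mCherry has met the same reagent and is also making plenty of Q91, yet its nucleus looks normal. Inclusion-bearing cells probably expressed more, but a simple dose effect large enough to give a 40% loss should also show in the brighter diffuse cells. We can check that in the same images, and it is an unlikely main explanation.

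Could our cell be dying, or its nucleus be mismeasured beside a bright inclusion? Either can happen, but it would take many badly affected cells to produce this drop. Inspecting the masks, excluding the inclusions themselves and confirming the shift in intact nuclei should settle that.

We could comfortably conclude that, in this model, cells with inclusions have about 40% less nuclear staining for conjugated ubiquitin and ubiquitinated H2B, and that transfection or diffuse Q91 alone does not produce this loss. That fits ubiquitin being diverted from the nucleus as aggregates accumulate. Fixed images do not establish the order of events or show that it happens in neurons at natural expression levels, but the comparison is sound as planned.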